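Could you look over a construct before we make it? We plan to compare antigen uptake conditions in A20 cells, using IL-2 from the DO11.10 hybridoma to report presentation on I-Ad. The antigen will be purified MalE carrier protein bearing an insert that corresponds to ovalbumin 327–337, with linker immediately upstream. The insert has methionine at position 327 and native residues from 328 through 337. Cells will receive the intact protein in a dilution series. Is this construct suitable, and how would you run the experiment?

Your construct is suitable, so make it as designed.

An insert starting at 327 deserves a moment's thought. The DO11.10 core begins at 329, which makes 327 the P-2 position and leaves out the native P-4 and P-3 residues, 325 and 326. In free synthetic peptide, that cut costs about sevenfold in potency and a third of the maximal IL-2 response. Even when the epitope is processed from MalE, putting linker in place of those two residues normally costs about twofold.

However, you have methionine at P-2, and you are delivering the epitope in MalE. In that carrier, the methionine removes the penalty, so the construct stimulates DO11.10 as well as one with the native flank. That holds whatever the underlying reason, and adding 325 and 326 would not recover anything you have lost.

Here is how I would proceed:

1. Build the planned insert and confirm by sequencing that it encodes methionine at 327. Keep the 329–337 core native, because changes meant to tighten its anchors can sharply lower this hybridoma's response.
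2. Purify one batch of protein for all uptake conditions, and calculate doses in molar units.
3. Prepare a dilution series wide enough to cover both baseline and plateau.
4. Add it to equal numbers of A20 cells under each condition, then culture them with equal numbers of DO11.10 cells. Include wells without antigen and wells with MalE lacking the insert.
5. Measure IL-2 at the same time point throughout, and compare the half-maximal dose and the plateau between conditions.

If you want a free peptide as a control that bypasses carrier processing, use native 325–337 with an amidated C-terminus, since the methionine gives no benefit in free peptide. For the carrier itself, go ahead with your methionine-containing 327–337 insert.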